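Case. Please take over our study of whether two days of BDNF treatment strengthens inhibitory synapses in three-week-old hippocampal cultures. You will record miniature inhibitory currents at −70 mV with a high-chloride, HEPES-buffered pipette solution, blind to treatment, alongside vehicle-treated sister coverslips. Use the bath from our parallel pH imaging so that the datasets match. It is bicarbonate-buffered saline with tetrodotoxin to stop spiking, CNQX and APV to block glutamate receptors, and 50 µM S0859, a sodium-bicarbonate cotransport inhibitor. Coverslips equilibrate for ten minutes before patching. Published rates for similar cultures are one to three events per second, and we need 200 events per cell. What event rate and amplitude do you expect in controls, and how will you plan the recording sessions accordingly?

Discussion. At one to three events per second, 200 events would take roughly one to three minutes. Before booking around that, though, let's consider what makes an event count. A vesicle has to release GABA, receptors have to open, and the current has to clear our detection threshold. Release could be perfectly normal while the recorded rate collapses.

Driving force looks fine, because high internal chloride puts reversal near zero and gives large inward currents at −70 mV. Tetrodotoxin and the glutamate blockers are standard for these recordings, so the published rates should already reflect them. Three-week cultures should also have plenty of inhibitory synapses.

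The unusual ingredient is S0859. Its intended action could shift pH, although the pipette HEPES partly protects the recorded cell and chloride carries most of the current. Terminals are unprotected, so release might change somewhat. My larger worry is that this is a fairly lipophilic anion transport inhibitor at 50 µM. I know that several other anion transport inhibitors, including furosemide and niflumic acid, also act on GABA-A receptors. That is an analogy, and it does not establish that S0859 blocks them, but pH imaging would never have exposed such an effect.

If it does block them, ten minutes of equilibration means we would never see the normal baseline. Small events would vanish into noise, and sister coverslips and blinding would not help. A BDNF effect on amplitude could even masquerade as a frequency change.

Without the drug, I would expect roughly 30 to 60 pA at the published rate. In your bath, my tentative bet is smaller events, perhaps under 20 pA, at well below one per second and possibly too rare to collect. At 0.1 per second, each cell would need over half an hour.

So I would spend the first session recording a few control cells before, during and after S0859. If events hold up, we book five-minute recordings in your bath. If they shrink or disappear, we run both groups without it and give up the exact match.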